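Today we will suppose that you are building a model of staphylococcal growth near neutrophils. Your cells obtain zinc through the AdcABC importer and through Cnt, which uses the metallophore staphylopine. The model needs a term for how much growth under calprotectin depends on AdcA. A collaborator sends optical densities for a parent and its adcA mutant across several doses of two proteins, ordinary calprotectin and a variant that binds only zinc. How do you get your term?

Most modelers would fit the zinc-only data because they seem to isolate the right metal. The flaw is that the variant also changes which importer the cells need. Native calprotectin holds manganese and ferrous iron as well as zinc. Leave those metals free, and they appear to obstruct zinc delivery by staphylopine, shifting the burden onto AdcA. You could build in a dependence that is absent under the native protein, and every simulation would inherit it.

So fit the wild-type series. Subtract the blanks, and divide each strain's density with protein by its density without. Call that R. Your term at each dose is 1 − R(mutant)/R(parent). Do not average in the variant, which represents a separate metal environment.

If your term is near zero, should you delete AdcA from the model? First ask for cnt and double mutants, because a double mutant growing worse than either single means the routes cover for each other. And since the interference is inferred from limited evidence, calculate both series to see how far they differ in this strain.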